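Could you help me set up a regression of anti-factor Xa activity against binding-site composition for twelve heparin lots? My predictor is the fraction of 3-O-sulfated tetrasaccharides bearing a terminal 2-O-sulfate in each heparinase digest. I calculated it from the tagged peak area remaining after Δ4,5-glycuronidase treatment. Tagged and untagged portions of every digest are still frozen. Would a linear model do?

Rebuild the predictor before fitting any model. Many 3-O-sulfated tetrasaccharides lacking terminal 2-O-sulfate also survive glycuronidase, so your fractions may be inflated, and unevenly across lots.

Treat the tagged portions with Δ4,5 2-O-sulfatase by itself. Identify peaks that lose 79.96 Da and change retention relative to untreated aliquots. Verify against references of each type that their untagged counterparts absorb maximally about 2 nm below the usual value near 232 nm. Recalculate the fractions from those peaks' untreated areas, then try your linear fit with and without any tentative assignments.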